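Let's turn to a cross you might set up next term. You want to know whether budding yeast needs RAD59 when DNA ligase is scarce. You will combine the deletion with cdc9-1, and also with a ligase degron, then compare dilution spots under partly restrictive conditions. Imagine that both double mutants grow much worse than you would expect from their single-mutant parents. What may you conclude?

You may remember that deleting RAD14 seems to rescue cdc9-1, yet those cells retain the ligase they were supposed to lack. That is why an apparent rescue sends us to an immunoblot before we say anything about pathways.

But look at the direction here. These cells grow worse, and getting ligase back cannot explain that. You also have a second allele, the degron, giving the same answer. Growth tests are therefore enough, and you need no blot. Accept the negative interaction, and report that losing RAD59 harms ligase-deficient cells.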